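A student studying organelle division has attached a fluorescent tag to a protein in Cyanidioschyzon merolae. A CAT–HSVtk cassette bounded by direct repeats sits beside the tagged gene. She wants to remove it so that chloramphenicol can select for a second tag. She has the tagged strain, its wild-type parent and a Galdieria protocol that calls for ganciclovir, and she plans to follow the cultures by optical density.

**1. Can she assume that the borrowed drug will work?**

No. HSVtk drugs do not carry over dependably between genera of Cyanidiophyceae. Ganciclovir serves well in *Galdieria* but leaves marker-bearing *Cyanidiococcus* dividing, which lets them crowd out the rare cells that have excised the cassette.

**2. What should she start with, and how should she set the dose?**

She should use 5-fluoro-2′-deoxyuridine (5-FdU), which HSVtk activates to block thymidylate synthase. This removal strategy works in *C. merolae*, but the standard 10 µg/mL comes from *Cyanidiococcus* and needs confirming. She can grow both strains at 0, 2.5, 5, 10, 20 and 40 µg/mL in acidic medium lacking chloramphenicol. The right dose kills most tagged cells by day 7 and spares the parent.

**3. What should she do once the treated culture looks dead?**

She should leave it incubating, taking day 21 as a rough guide for regrowth. Because inactive HSVtk also permits survival, she must check individual clones with flanking and cassette-specific primers and show that chloramphenicol inhibits them again.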